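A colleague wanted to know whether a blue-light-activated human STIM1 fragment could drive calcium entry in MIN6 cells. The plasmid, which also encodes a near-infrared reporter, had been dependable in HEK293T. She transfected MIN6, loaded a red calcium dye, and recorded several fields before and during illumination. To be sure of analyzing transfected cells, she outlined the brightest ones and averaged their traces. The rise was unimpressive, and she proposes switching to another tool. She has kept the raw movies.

She should reopen the movies first, because she may have left out her best responders. This fragment admits calcium through the cell's own Orai channels, and in a β-cell line, higher expression can mean a smaller response. HEK293T gives no warning of this, since nearly every expressing cell responds there. I would ask her to do the following.

1. Outline every reporter-positive cell, down to those barely above untransfected background, and keep the nonresponders. This change matters most.
2. Subtract background and calculate (F − F0)/F0 for each cell. F0 is the dye signal before any blue light, and F is the signal at a fixed time. Start near 100 seconds after light onset and adjust from the traces.
3. Plot that value against reporter brightness. Look at the shape, then run a two-sided correlation test, such as Spearman's, so that a decline can be detected.
4. Plot the resting signal against brightness too, because a high F0 shrinks a normalized response. Nuclear NFAT in cells kept and fixed in darkness offers an independent check for leak.
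5. If responses decline with brightness, compare the fragment alone with the fragment and human Orai1 on one transcript, at a modest DNA dose. Fly Orai will not substitute, as the species must match. If she wants to study the native channels, she should lower actuator expression instead.
6. Repeat the plot and confirm that bright cells now respond. Supplying the channel should make responses largely independent of expression, so a flat plot with clear responses counts as success.

The inverse relationship is known from only one line, HIT-T15, and its mechanism is untested. Her own plot will show whether MIN6 shares it and how steep it is. Until then, an average of the brightest cells cannot justify abandoning the tool.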